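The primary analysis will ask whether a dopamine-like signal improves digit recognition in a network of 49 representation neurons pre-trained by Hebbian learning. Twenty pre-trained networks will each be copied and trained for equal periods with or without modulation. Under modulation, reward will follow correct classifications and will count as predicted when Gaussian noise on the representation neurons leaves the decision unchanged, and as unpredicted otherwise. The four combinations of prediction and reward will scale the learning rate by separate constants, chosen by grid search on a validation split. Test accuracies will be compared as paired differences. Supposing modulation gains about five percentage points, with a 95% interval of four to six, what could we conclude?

Let's put sizes on this. With 49 neurons and ten digits, we have about five prototypes per digit. Hebbian learning places them according to which images are common, regardless of class boundaries, so there is room for reward to move them usefully. If baseline accuracy were roughly 85%, five points would remove a third of the errors without approaching the ceiling.

Could we just be seeing faster learning? The modulated arm gets tuned multipliers, so its average step size may differ. For that to explain the gain, the control would have to remain five points short of its own plateau after pre-training and the additional period. That is unlikely unless training was very brief or the base rate badly chosen. Once the prototypes settle, uniform scaling mostly changes their jitter.

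Could the informative trials run out? As accuracy rises, correct and predicted outcomes dominate. But at 10% error we would still get about a thousand mistakes per ten thousand images, around twenty per neuron. If the noise rarely changed decisions, the unpredicted cases would contribute little, but that would affect our explanation of the gain without undoing it. The constants were chosen on validation data, so tuning does not inflate the test result.

We can conclude that this tuned modulation improves recognition by about four to six points over equally long unmodulated Hebbian training, for this network and task. The gain belongs to the whole scheme, including the label information carried by reward. Crediting prediction specifically would require a reward-only comparison.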